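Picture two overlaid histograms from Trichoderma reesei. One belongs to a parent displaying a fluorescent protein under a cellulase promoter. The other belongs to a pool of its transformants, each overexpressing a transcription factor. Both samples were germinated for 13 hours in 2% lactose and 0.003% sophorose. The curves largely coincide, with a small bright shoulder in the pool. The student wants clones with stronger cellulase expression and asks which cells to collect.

Curves like these arise because the inducer switches on the promoter, each germling makes reporter, and the instrument records its brightness. Most inserts do little, which explains the overlap. A few raise expression and can form a shoulder.

Now, is thirteen hours long enough? That depends on what was engineered. Changes to glycosylation, protein degradation or metabolism can be invisible this early, probably because those processes become limiting only under heavy secretion. For such pools, we would induce mycelium for about three days and sort its protoplasts, which remain usefully fluorescent.

But this student varied transcription factors. They act on promoter activity, which the germlings are already reporting. Digesting older cultures would cost days and lose roughly two-thirds of the sorted cells, with no clear benefit.

So she should sort the germlings as planned. She gates on single germlings of comparable size, collects those brighter than the parent into separate wells, and grows them up. Then she confirms enzyme output in flasks against a marker-matched parent.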